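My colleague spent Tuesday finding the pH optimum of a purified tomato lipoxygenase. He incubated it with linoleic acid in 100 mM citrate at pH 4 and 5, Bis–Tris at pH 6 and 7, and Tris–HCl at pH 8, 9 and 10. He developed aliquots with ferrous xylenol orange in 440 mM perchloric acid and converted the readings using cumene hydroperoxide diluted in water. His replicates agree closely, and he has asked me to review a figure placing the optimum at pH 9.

Using one standard curve is customary, but it wrongly assumes that excess acid erases the differences between buffers. The response tends to climb with pH within each buffer, roughly doubling across his Tris range, so the peak could be misplaced however well the replicates agree.

He should prepare seven sets of standards and blanks from his actual reaction buffers. Each concentration is then (sample absorbance − no-enzyme absorbance) / the linear slope for that condition. Those slopes will also show how large this little-studied effect is in his hands. Only then should he name an optimum.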